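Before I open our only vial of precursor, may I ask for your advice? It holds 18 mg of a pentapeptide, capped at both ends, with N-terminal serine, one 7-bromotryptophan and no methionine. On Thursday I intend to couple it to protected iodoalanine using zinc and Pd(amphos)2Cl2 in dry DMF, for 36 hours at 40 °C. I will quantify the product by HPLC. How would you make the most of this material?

What stands out is a 7-bromo pentapeptide going into neat DMF. These peptides dissolve poorly there and often give little product. DMSO dissolves them and improves coupling, and yours lacks methionine, which is present in the exception that mainly debrominates in either solvent.

Expect nearly half of the peptide material to become product and about a quarter to lose its bromine, so quantify the product peak itself. On Thursday, dissolve your 18 mg in neat anhydrous DMSO, degas with argon for 30 minutes, and run the planned coupling with DMSO replacing all the DMF.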